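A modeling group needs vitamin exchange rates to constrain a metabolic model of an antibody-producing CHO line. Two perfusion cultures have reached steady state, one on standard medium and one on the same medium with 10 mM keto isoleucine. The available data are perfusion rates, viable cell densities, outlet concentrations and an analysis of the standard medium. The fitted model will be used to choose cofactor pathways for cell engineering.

The right constraints follow from tracing riboflavin from the bottle to the outlet.

1. Let C0 be its concentration in standard medium. Adding keto isoleucine can remove an amount L before the medium reaches cells, leaving Cin = C0 − L. At 10 mM, L may exceed half of C0. For thiamine, L is close to zero even though adducts form at 37 °C, so stable thiamine says nothing about riboflavin.

2. At perfusion rate D, each unit of reactor volume gains D × Cin and loses D × Cout. Cells at viable density Xv take up q × Xv, and chemical reactions inside the vessel remove the vitamin at rate r.

3. At steady state these terms balance, so D × Cin = D × Cout + q × Xv + r. Rearranging gives q = [D × (Cin − Cout) − r]/Xv.

4. Substituting C0 for Cin inflates q by D × L/Xv. Suppose, in arbitrary units, that C0 is 10, Cin is 4, Cout is 2 and r is negligible. The apparent difference is 8 and the true difference is 2. The model would have to explain four times the real uptake, and could wrongly favor flavin metabolism as a target.

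5. Outlet data cannot separate L from uptake, so measure Cin in each finished medium as it is fed. Use a labeled internal standard, because ion suppression also lowers a signal. Assay riboflavin itself, since its breakdown products may be undetectable. The expected loss is rough and poorly replicated, and cannot replace this measurement.

6. Estimate r from cell-free portions of each medium held under reactor conditions, at riboflavin levels near those in the vessel. Calculate each culture's q and give those rates to the model.

7. If the inlets differ beyond assay variability, run a supplemented culture with riboflavin restored and verified. Choose engineering targets from the differences that persist.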